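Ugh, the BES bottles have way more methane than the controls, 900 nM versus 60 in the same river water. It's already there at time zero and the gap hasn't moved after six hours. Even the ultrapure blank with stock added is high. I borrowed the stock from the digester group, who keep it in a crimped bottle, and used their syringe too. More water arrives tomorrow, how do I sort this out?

You're almost certainly adding dissolved methane with the BES, since the excess is there at time zero, stays constant and appears in ultrapure water. The likeliest source is the stock, which may have picked up biogas from needles used on digester bottles. At a 1% addition, it would only need about 85 µM methane to explain your gap, well below saturation. Carryover in their syringe is the other candidate.

You can separate the two today with duplicate bottles of ultrapure water:

- Add nothing to one pair, for your baseline.
- Add their stock with a new syringe and needle. A high reading implicates the stock.
- Add ultrapure water with their syringe. A high reading implicates the syringe.
- Add fresh or sparged stock with a new syringe. If this matches the baseline, you're ready for tomorrow.

Make your own stock if you can get powder. Sodium BES at 1.05 g in 10 mL gives 0.5 M, so a 1% addition gives 5 mM. Otherwise, transfer some of theirs to a clean vial and bubble it with nitrogen or helium for 20 to 30 minutes with a vent needle in place. BES isn't volatile, so it stays behind. Ask whether their recipe includes sulfide or cysteine, which would consume oxygen in your samples. If the blank is still high, sparge longer and replace the stopper.

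Tomorrow, use syringes that have never been near the digesters, and give the controls an equal volume of water treated the same way as the stock. Run at least triplicates, with time zero samples for both treatments and another stock blank. If you can't get a clean blank in time, run the untreated bottles as planned and hold some water at river temperature for a paired comparison the next day.

Keep today's data, but don't conclude that BES had no effect, because a small rate difference could easily hide in the noise on 900 nM.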